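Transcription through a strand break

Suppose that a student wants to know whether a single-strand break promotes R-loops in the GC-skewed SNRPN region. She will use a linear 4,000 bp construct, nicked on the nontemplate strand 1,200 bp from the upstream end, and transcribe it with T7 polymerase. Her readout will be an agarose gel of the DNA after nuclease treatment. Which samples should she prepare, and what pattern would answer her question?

The most informative sample receives RNase H and S1 together. Although RNase H is conventionally expected to abolish S1 sensitivity, here it strips away the RNA that protects the template, allowing S1 to sever the molecule. S1 alone does little beyond clearing the slowly migrating R-loop smear.

Prepare nicked and unnicked DNA, each transcribed and untranscribed. Divide all four among buffer, RNase H, S1 and the mixture. Nicking should be efficient, and S1 dilute enough to leave nicked, untranscribed DNA almost intact.

For length L, nick position n and hybrid extent h, the products are a discrete fragment at n and a smear near L − n − h. With h estimated at 100–200 nucleotides, these fall at 1,200 bp and roughly 2,600–2,700 bp. Unnicked and untranscribed samples are barely cut.

Establish hybrid removal independently through loss of the S9.6 supershift. Removal does not imply reannealing, for atomic force microscopy still shows forks, which are best explained as hairpins in the displaced strand.

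If strong cleavage requires the nick, transcription and both enzymes, the student should conclude that R-loops formed at the break.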